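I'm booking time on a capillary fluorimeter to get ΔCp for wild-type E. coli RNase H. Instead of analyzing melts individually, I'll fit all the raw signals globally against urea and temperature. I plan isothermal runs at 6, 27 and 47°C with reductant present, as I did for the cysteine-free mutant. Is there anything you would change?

Yes, change the temperatures. Below 15°C, the wild type's apparent stability holds roughly constant instead of dropping, a cysteine-dependent effect that reductant does not abolish and your mutant lacks. A global two-state fit will absorb this as a falsely small ΔCp, and three temperatures cannot expose it.

Run duplicates at 15, 25, 35, 42 and 50°C, baselines and solubility permitting, and fit those globally. Equilibrate your 6°C samples overnight and analyze them separately. If their ΔG exceeds the global prediction beyond the combined uncertainties, report that and keep them out.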